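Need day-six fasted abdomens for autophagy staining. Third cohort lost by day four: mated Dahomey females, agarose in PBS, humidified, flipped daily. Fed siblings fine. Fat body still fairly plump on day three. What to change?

Replace the PBS with the holidic diet's mineral base, which can add days of survival with negligible calories. Plump fat body on day three suggests they are dying before their reserves run out.

Per litre, autoclave 20 g agar in water, cool to 60°C and add from sterile stocks: 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg each CaCl₂·6H₂O and MgSO₄, 25 mg each FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Check these against the standard formula.

- Run a few PBS and water agar vials alongside, since the gain in your stock is uncertain, and keep humidifying and flipping.
- Day six may still be near their limit, so start with three to four times the flies you need and fix backups on days two and four, with fed controls.
- If they now die lean before day six, use younger females fed a diet with more sugar and less yeast, or sample earlier. Autophagy is induced within the first day, and the last survivors are a biased sample.

Dissect only flies that can still walk, since dying tissue gives misleading staining.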